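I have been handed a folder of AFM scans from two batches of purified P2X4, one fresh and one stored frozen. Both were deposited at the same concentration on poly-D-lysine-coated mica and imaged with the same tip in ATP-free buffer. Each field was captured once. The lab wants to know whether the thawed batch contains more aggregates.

Does the coating matter here? It would if I were timing a response to ATP, since polylysine can make this receptor seem sluggish or inactive. Then I would want loose adsorption on KCl-treated mica. But these are still pictures with no ligand, so there is no response to slow, and firm attachment helps me.

I will use the scans as they are. I will flatten them identically, measure particle heights and volumes, apply one aggregate threshold to both batches, and compare the fractions above it, showing the variation between fields.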